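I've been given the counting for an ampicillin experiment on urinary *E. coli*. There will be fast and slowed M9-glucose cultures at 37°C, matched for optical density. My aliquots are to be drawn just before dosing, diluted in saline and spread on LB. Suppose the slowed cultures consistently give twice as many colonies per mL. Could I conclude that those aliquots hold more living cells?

I'd be inferring life from the ability to grow somewhere new. Whenever detection needs something extra, real positives can drop out, and unevenly between samples. I'm reminded of DNA-based cortisol sensors, which can bind their target yet stay silent because the signal also needs a change of shape.

For that to bite here, I'd need living cells too fragile for the transfer. Ampicillin can leave such cells in fast cultures, probably by damaging their walls, so that LB undercounts them and slow growth looks overly protective. But my aliquots come out before the drug goes in. They carry no drug injury, and healthy *E. coli* move readily from M9 to LB.

So yes, I could report about twice the viable count at that optical density. I'll plate as usual, count plates with 30–300 colonies, and give the variation between cultures.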